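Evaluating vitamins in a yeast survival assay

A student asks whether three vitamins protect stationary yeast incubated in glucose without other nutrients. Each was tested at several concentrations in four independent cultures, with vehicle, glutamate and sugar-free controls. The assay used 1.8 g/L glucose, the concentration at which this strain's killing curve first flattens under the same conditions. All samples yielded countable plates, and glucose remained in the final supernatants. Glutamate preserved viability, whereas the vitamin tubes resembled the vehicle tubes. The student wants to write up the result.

Data of this kind arise when a washed culture is divided among treatments and sampled before and after incubation. Each sample is serially diluted and spread on rich agar, where surviving cells form colonies. Because treatments share a starting culture, their measurements are paired.

Negative results need further work when glucose greatly exceeds the amount required for maximal killing. The customary 20 g/L can obscure about three logs of protection, even when a positive control works. Here the concentration is 1.8 g/L, or 10 mM, and sits at the beginning of the strain's own plateau. There is no excess dose to remove, and the standard analysis applies.

1. Convert each count to colony-forming units per milliliter by multiplying by the dilution factor and dividing by the volume plated in milliliters.
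2. Calculate survival for each tube as S = final CFU / initial CFU.
3. Calculate protection within each culture as P = log10(S_vitamin / S_vehicle). Zero indicates no change, and one indicates tenfold better survival.
4. Average the four values for each treatment. The 95% confidence interval is the mean plus or minus 3.18 standard errors. Duplicate plates do not count as additional cultures.
5. Apply the same calculation to glutamate to document that rescue was measurable, and inspect the sugar-free tubes for toxicity from the vitamins themselves.
6. Tabulate every treatment with its interval, allowing for multiple comparisons before claiming an isolated benefit.

If the intervals lie close around zero, the student can report that the vitamins gave no appreciable protection at the concentrations tested. Wide intervals leave modest protection possible and call for more cultures. The report should specify the strain, culture age, density, temperature, duration and glucose concentration, since the conclusion belongs to those conditions. No further glucose series is needed before writing it.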